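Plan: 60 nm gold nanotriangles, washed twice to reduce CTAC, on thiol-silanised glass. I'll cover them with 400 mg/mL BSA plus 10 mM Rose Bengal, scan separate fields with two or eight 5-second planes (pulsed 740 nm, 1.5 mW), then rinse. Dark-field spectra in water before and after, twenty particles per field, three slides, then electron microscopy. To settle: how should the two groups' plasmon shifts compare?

Cross-linked albumin has a higher refractive index than water, so a deposit moves the plasmon to the red. Excitation of Rose Bengal is strongest in the enhanced field at the tips, and more passes should build up more protein there.

Albumin and dye will also adsorb without light, perhaps giving a shift of a few nanometres. Could that mimic a dose effect? It would have to differ systematically between the two groups, yet fields on one slide share the same solution, soak and rinse, and adsorption levels off at about a monolayer. It therefore adds a common offset that drops out of the difference.

Growth should give diminishing returns, because the plasmon's sensitivity decays over roughly 10–20 nm and later material lies further from the gold. I'll calculate each particle's shift, average by field and compare the groups within each of the three slides.

Both groups should shift red, with eight planes giving the larger shift, though by less than fourfold. Electron microscopy should show correspondingly thicker deposits after eight planes.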